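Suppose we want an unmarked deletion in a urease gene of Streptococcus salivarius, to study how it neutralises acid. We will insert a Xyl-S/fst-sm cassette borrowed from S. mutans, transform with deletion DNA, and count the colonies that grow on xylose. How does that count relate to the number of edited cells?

Calling every colony edited ignores surviving unedited cells. Plating E edited and U unedited cells gives E + sU colonies, where s is unedited survival. Because U is large, s must be tiny. Yet s depends on the host: XylR(A7T) and XylR(A7S) both select strongly in S. mutans, but give roughly 0.001 and 1 at spxB in S. gordonii DL1.

For S. salivarius, therefore, insert several variants, including A7T, and sequence each cassette. Before replacement, calculate s as the count with 1% xylose divided by the count without. Use a normally growing clone with s near 0.001 or lower.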